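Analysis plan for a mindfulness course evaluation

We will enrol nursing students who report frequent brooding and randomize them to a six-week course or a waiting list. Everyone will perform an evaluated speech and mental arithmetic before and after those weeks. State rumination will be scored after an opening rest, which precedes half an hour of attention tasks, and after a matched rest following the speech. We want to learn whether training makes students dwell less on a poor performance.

A smaller response after the course will not itself count as benefit. Even without training, reliable increases over opening rest may dwindle from about two in five to nearly none, while pulse and perceived stress keep responding. Around a third may end reliably lower, possibly because scores slide before the speech.

We will therefore add a rating directly before speaking. For each session and arm, we will calculate change from both baselines and divide by SD × √(2 × (1 − r)), using one baseline standard deviation and one reliability throughout. Values above 1.96 are increases, values below −1.96 are decreases, and the remainder are unchanged.

If waiting-list students at the second session show no mean rise and increases near the 2.5% chance level against both baselines, we will report that there was too little response to test prevention. A rise from the later baseline alone would suggest that the opening score concealed it.

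Because these expectations come from one laboratory, we will pilot both sessions. If the response disappears, we will use a single speech after the course.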